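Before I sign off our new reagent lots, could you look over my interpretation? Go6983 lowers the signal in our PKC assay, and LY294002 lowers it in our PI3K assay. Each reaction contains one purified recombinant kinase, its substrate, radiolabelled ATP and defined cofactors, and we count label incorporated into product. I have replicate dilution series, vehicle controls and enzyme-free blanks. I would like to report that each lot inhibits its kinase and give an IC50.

Your interpretation is sound. These drugs can mislead when a cellular response is used to infer kinase involvement, because both reportedly affect L-type calcium channels. Your reactions contain purified enzyme and measure its product directly, so no channel is present to explain the inhibition.

Subtract the blanks, normalise to vehicle and fit a four-parameter logistic curve against log concentration, checking that the data cover both plateaus. Report each IC50 with its confidence interval, the kinase isoform and the ATP concentration, since both drugs compete with ATP. Then compare the values with your acceptance limits.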